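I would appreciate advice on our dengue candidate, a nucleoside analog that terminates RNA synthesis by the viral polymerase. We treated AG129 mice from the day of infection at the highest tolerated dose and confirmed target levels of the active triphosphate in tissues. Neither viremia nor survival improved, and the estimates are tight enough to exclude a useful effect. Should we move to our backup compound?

Yes, move to the backup. AG129 mice can hide efficacy when a drug works through host responses that require their missing interferon receptors. Such drugs warrant a comparison in deficient and wild-type primary cells. Yours inhibits the viral polymerase directly, so this model is a fair test and that extra work is unnecessary.

Document the log-rank result, the change in log10 viremia with its confidence interval, and the triphosphate levels. With adequate exposure and no room to raise the dose, a no-go is justified.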